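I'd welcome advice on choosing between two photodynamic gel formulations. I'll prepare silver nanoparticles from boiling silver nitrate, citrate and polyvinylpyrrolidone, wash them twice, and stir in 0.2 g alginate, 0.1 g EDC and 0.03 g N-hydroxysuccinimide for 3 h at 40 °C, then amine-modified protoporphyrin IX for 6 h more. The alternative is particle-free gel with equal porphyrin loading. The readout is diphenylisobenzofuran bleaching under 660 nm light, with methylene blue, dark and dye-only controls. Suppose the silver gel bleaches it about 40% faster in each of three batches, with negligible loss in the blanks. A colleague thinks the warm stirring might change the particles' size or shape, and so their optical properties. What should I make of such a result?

Your colleague's concern depends on how harsh the coupling is for these particles. They were formed at the boil and are protected by polyvinylpyrrolidone, so nine hours at 40 °C is unlikely to reshape them much. Some clustering or surface etching is possible, particularly if your EDC is the hydrochloride, and clustering could add extinction near 660 nm. However, you are testing the finished gel, so any such change is part of the formulation you would use. It would affect your explanation of the advantage without undoing it, and agreement across three batches suggests that the process is reproducible.

A difference that does not cancel between the gels is silver's absorbance near 410 nm, where diphenylisobenzofuran is read. A steady background leaves the absolute fall in absorbance unchanged and makes the fractional fall look smaller, so it would tend to understate your advantage. To inflate it, the silver signal would have to fade under illumination by about 40% of the dye loss seen with the plain gel. That is unlikely under red light far from the main plasmon band, and illuminating each gel without dye gives you the correction.

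Silver might also consume the dye independently of the porphyrin. Your dark controls argue against adsorption or ordinary chemical reaction, and the dye-only control excludes appreciable direct photobleaching. A light-driven reaction on silver remains possible, but is unlikely to supply the whole difference at 660 nm. A porphyrin-free silver gel would test that.

I would take the result as a real gain of about 40% in photo-oxidation, most likely through singlet oxygen, and carry the silver gel forward. I would not yet call it plasmonic enhancement, since scattering or reduced porphyrin aggregation could also contribute. Spectra before and after coupling would address your colleague's question, but your choice on this readout need not wait for them.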